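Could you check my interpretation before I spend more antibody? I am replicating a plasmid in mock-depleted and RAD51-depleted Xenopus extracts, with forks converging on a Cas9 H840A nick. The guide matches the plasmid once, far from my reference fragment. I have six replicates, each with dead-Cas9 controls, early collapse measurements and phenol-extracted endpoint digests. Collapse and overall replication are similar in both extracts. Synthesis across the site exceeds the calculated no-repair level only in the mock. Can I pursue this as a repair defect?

Yes, you can. The substrate itself becomes a suspect when several Cas9 targets sit in tandem, because such arrays can suppress completion of synthesis, possibly through enzyme that remains bound. Your guide has one match, and your mock reaction shows that this substrate can be repaired. There is no reason to rebuild it, so continue with the normal validation of a depletion.

1. Confirm by immunoblot that RAD51 is efficiently removed, using a dilution series of mock extract for comparison.
2. Repeat with mock, depleted, and depleted extract supplemented with purified RAD51 at roughly its endogenous concentration.
3. Keep the dead-Cas9 partner for each condition and your present number of replicates, since single-target measurements scatter widely.
4. Subtract each reaction's own no-repair expectation from its normalized signal, and compare those differences directly between conditions, paired by experiment.

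Rescue would support a requirement for RAD51 in completing synthesis in this assay. If the protein fails to rescue, check its activity and whether the antibody also removed a binding partner.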